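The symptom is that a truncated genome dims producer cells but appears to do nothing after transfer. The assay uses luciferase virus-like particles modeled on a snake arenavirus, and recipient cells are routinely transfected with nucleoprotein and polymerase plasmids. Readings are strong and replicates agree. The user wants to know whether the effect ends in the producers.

Retest on untransfected recipients and base the answer on them. Added nucleoprotein and polymerase may conceal interference, probably by relieving competition for those proteins. Apply the same supernatants to cells with and without helpers, and express each reading as a fraction of its own control lacking the truncated genome. A drop seen only without helpers points to masking. Trust the untransfected wells provided their control clearly exceeds background from polymerase-free producers and weakens on dilution. Support for this comes from Tacaribe virus alone, so keep both conditions when working with other viruses.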